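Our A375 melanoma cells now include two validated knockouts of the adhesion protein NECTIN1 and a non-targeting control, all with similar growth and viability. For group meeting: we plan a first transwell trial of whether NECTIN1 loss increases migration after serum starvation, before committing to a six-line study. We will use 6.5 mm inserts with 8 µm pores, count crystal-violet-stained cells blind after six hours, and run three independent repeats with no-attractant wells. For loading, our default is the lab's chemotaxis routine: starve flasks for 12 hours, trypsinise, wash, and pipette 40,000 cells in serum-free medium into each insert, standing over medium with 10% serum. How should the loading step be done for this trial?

The chemotaxis routine suits cells that sense an attractant and move individually, so that dispersing them just before loading loses nothing important. NECTIN1, however, mainly binds partners on neighbouring cells. If it restrains migration during starvation, it plausibly does so by holding cells together, and the controls would need contacts to differ from the knockouts.

Trypsinising after starvation breaks the junctions formed during those 12 hours and may also cleave surface adhesion proteins. The question is then whether contacts could recover quickly. A 6.5 mm insert has an area of about 0.33 cm², giving each of 40,000 cells roughly 830 µm². A rounded cell 15–20 µm across covers only 180–310 µm², so many cells would begin apart and could reach a pore before rebuilding junctions. The controls could therefore behave like knockouts for much of the six hours. Matched growth, blind counting and repeats would not expose this false negative, which could wrongly end the six-line study.

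Loading more cells would restore proximity, but junctions would still be re-forming during the assay. Starving cells on the membrane solves both problems, although some may cross before the attractant is added. The no-attractant wells cannot isolate that head start because they also include movement during the final six hours, so a starting count is needed. Unequal cell numbers after the longer incubation are a smaller concern, given similar growth and viability.

The cells should therefore be seeded first and starved in the inserts. Plate equal numbers at a density giving a just-confluent layer, with about 100,000 per insert as a starting estimate, and allow a few hours for attachment with complete medium on both sides. Rinse both chambers, starve for 12 hours, and begin the six-hour assay by moving the undisturbed inserts over 10% serum, or serum-free medium for the no-attractant wells. At transfer, fix one extra insert per line in each repeat, checking its upper surface for cell contact before swabbing it and counting the cells that have already crossed.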